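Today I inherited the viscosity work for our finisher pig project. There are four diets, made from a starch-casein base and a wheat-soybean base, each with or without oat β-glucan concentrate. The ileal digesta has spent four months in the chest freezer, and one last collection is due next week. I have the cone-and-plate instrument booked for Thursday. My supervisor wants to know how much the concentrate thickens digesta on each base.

My default would be to thaw cold, spin and measure. That risks a false negative, because freezing and thawing can leave β-glucan samples looking just like controls. The polymer probably aggregates and stays undissolved, although that is unproven. Above all, I need paired heated and unheated readings for every diet.

1. I will thaw and mix each sample, keeping back some whole digesta.
2. I will centrifuge at 12,000 × g for 10 minutes and halve the supernatant.
3. One half will be sealed, held at 80°C for 10 minutes, mixed and cooled. The other stays unheated. Controls get exactly the same handling, because heat can about double their viscosity, and I must not credit that to the concentrate.
4. I will read both halves at 20°C and 129 s⁻¹, remembering that body temperature would give lower values. My cone must cope with samples becoming over a hundred times thicker.
5. I will tabulate both readings. Within each base, the effect equals heated supplemented viscosity minus heated control viscosity. Given the wide spread, I will analyze log values or fit a gamma model with a log link.

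Three precautions seem sensible, though they are unvalidated. Spinning might throw away aggregates, so I will first pilot heating whole digesta against heating supernatant, then stick to one order. Heating whole digesta could also extract polymer that never dissolved in the pig. Next, I will put lichenase into a heated, cooled aliquot, where a fall toward the control would point to β-glucan over starch or protein. Finally, I will read some of next week's samples fresh, freeze them, and reread them with and without heat. Each stored reading divided by its fresh reading estimates recovery.

I will label the heated values as recoverable thickening capacity of the supernatant. They omit insoluble particles and may differ from viscosity in the living animal.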